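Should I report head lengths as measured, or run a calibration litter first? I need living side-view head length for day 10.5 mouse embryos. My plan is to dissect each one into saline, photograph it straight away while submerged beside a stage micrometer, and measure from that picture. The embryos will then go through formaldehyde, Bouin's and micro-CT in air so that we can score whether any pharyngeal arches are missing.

You can use the lengths as measured, because your pictures show fresh embryos.

Calibration matters when living size or shape is inferred from processed tissue. At this stage, formaldehyde and then Bouin's can make a head about a quarter shorter and alter its contours. Formaldehyde–glutaraldehyde shrinks it far less, though shape can still suffer in air. Someone measuring from the scans should use 4% formaldehyde with 5% glutaraldehyde to limit distortion and, since results vary by lab, check against their own fresh specimens.

Your lengths are recorded before any of that can happen. Applying a shrinkage factor would only make the heads seem larger than they were. The scans serve just to show whether an arch is present, and uncorrected specimens are fine for that.

Take the usual care to get a true side view, with the micrometer at the same magnification and in the same focal plane as the head. Then convert pixels to millimetres, report the values as fresh head lengths and skip the extra litter.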